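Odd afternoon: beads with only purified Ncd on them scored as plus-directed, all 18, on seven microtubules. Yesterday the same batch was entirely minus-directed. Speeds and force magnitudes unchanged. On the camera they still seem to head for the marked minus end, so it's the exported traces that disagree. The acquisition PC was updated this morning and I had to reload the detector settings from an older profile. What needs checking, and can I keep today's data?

The old profile has almost certainly flipped an axis sign, since the camera still shows minus-end movement. Today's data should be fine once corrected.

1. Save the current profile and compare it with yesterday's settings, if available, for axis signs, swapped channels and calibration factors.
2. Move a stuck bead a known distance, say 100 nm, along x and then y. Compare the camera, live signal and export. If only the export is reversed, the update changed the export convention.
3. Correct the affected axis in copies of the raw files, redo the projection onto each microtubule, and check against the videos. Rescale if old calibration factors were applied.

Then save a corrected, dated profile and tell anyone else who has recorded since the update.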